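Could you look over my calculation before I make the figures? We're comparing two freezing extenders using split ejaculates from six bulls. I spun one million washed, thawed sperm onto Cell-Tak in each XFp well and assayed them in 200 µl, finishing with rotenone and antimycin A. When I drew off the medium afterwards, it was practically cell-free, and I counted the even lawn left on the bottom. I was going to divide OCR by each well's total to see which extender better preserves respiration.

Your calculation is the right one. Dividing by a well's total goes wrong when sperm are dispersed through the medium, because the XFp then captures only 2 µl out of 200. Free-swimming mouse sperm, for instance, are loaded at around eight million and normalized to their post-run concentration times 2 µl.

You found your cells on the adhesive and practically none in the liquid. They were already down where the measurement happens, so you have no reason to raise the load or scale the count to 1%.

Here is how I would finish:

1. Look through the raw oxygen curves for recovery after every mix, and choose the same settled baseline window for both extenders.
2. Take the blank-corrected mean over that window and remove the residual OCR seen after your final injection.
3. Divide by the number of sperm on that well's floor, just as you proposed.
4. Combine technical replicates and analyze the extenders as paired observations within each bull.

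For the figure, join each bull's two values with a line, and state in the legend that the sperm were immobilized.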